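Things that coincide in one measurement tend to be recorded as a single, familiar thing. A protein with six subunits can leave a sizing column at the position expected for four, since elution depends on shape and dissociation too. It then appears to confirm a four-subunit crystal structure.

Similarly, infected cells can contain two nearly equal fragments of gasdermin D, only one matching the form that punctures membranes. Different antibodies detect both, so activation is overestimated despite their agreement. Each case needs a measurement on which the candidates differ.

**Exercise.**

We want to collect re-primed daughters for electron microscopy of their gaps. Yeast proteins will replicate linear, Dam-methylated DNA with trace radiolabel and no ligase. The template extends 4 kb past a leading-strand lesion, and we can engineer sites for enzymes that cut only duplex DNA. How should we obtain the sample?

**Solution.** Collecting whatever remains uncut defines the sample by one behaviour, which other molecules may share. Resistance near the lesion is as ambiguous as the column position: some lagging-strand daughters survive cutting 20 nucleotides downstream, for unknown reasons. They would be imaged as restart products. Testing for duplex far downstream resembles adding another antibody, because both daughters pass.

Place three different sites from about 20 to 85 nucleotides past the lesion. Re-priming gaps can exceed this range, whereas nearly all contaminants are cut within it. Digest full-length DNA with DpnI and one, two or three enzymes, accepting that wider windows lose shorter gaps. Examine aliquots on native then denaturing gels, and image the least restrictive digest that contains stalled and restart strands but no Okazaki signal.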